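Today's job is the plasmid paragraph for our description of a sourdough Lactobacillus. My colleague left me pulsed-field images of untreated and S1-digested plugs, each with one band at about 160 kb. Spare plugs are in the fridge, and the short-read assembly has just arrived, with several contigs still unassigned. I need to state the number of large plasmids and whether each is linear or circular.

For now, I can only write "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded." I would get these same images if a similarly sized circle were trapped in the untreated plug and joined the band after digestion. Showing that the S1 works would not rule that out.

I'll examine all the unassigned contigs, starting with those carrying replication genes, then amplify outward from possible circles and sequence the junctions. A short contig stays on my list, since linear plasmids can assemble below their gel size.

Most of my effort belongs in hybridization. Each replicon gets its own specificity-checked probe, and the membrane must cover both lanes right up through the wells. A trapped circle will light up the well before S1 and the band afterward.

Even the migrating plasmid could be circular. I'll choose a single cutter far from its putative ends and look for two shorter fragments if linear, or one full-length fragment if circular. I'll give an exact count once assembly, blot and digests agree.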